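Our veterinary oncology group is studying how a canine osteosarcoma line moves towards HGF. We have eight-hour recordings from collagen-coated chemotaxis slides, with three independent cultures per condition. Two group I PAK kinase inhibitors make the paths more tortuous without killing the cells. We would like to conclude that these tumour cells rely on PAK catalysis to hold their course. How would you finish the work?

The deciding experiment is whether the defect remains when you also inhibit PI3K. Drug-bound PAK still binds its partners, and in fibroblasts it appears to collect as a scaffold that pushes PI3K signalling too high. Your two compounds could match through this shared gain of function. Results differ among labs, however, and PAK inhibitors reduce phospho-AKT in some cancer lines, so establish what your line does.

1. Compare PAK inhibitor with vehicle at the dose and times used for filming. Measure phospho-AKT relative to total AKT with antibodies validated for dog. Score cortactin rings in at least 100 cells per replicate, and measure spreading, which can change without rings. Continue even if phospho-AKT drops, because a blot can miss local PIP3 patches.
2. Prepare vehicle, PAK inhibitor, PI3K inhibitor and combined groups. Start with 10 µM LY294002 and dose an hour before recording. Run every group with and without the HGF gradient.
3. Divide each cell's net displacement by its path length, using equal durations. Subtract mean persistence without the gradient from that with it to get each group's response. Analyse speed and alignment separately.
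4. Make sure a response survives LY294002 alone. If your cells need PI3K to respond at all, this test cannot answer your question. Otherwise, compare the PAK inhibitor's effect in the presence and absence of LY294002.
5. Repeat the first measurements in co-treated cells, and confirm continued PAK inhibition, for example through its autophosphorylation. Adjust doses if either pathway escapes.

A restored response means the cells can hold their course without PAK catalysis while PI3K is inhibited. Partial restoration suggests PI3K explains some of the loss. If co-treated cells still do worse than those given LY294002 alone, a direct requirement is supported but unproven.

Rescue of persistence rests on one fibroblast system and an imperfectly selective inhibitor. If you can, also deplete PAK1 and PAK2. An effect of inactive PAK should be missing after depletion alone, and depletion should blunt the drug's action.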